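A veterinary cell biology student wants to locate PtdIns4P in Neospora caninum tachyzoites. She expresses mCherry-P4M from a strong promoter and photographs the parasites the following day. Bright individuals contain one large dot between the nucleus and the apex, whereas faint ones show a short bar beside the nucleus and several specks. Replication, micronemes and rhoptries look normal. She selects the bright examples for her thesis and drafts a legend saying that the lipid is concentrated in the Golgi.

**Question 1. Do her observations justify the legend?**

They do not. In the related parasite Toxoplasma, plentiful P4M creates just such a dot from small vesicles containing dense granule cargo. The likely explanation is that it withholds PtdIns4P needed for granule maturation. Replication and the other secretory organelles remain normal, so they cannot vouch for the probe. Her faint parasites may be the more faithful ones, although Neospora needs its own test.

**Question 2. Which experiment should she do?**

Above all, she should compare granule cargo with that of parasites carrying no probe.

1. She prepares probe-free, P4M, non-binding P4M K568A and weak-binding GOLPH3 samples, avoiding tandem domains.
2. She stains a dense granule protein and a trans-Golgi marker, the counterparts of GRA3 and TgSORTLR.
3. Using only the cargo channel, she scores granules as dispersed, clustered or absent in at least 50 vacuoles per condition in each of three replicates.
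4. She bins parasites by total probe fluorescence and maps the lipid only where cargo matches the probe-free pattern.
5. She measures overlap with both markers. An induced dot should follow the cargo closely and the Golgi marker poorly.
6. She notes division stage, since P4M can move to the Golgi while the cargo cluster remains.

**Question 3. How could she confirm an artefact, and what should she then write?**

She can image a cargo secreted to the vacuole membrane, using fixed settings. With I as mean intensity and A as area, she calculates:

Secreted fraction = [(I_vacuole membrane − I_parasite nucleus) × A_vacuole membrane] / [(I_whole vacuole − I_background) × A_whole vacuole].

Lower secretion than in controls would support disruption, as would undersized vesicles under electron microscopy. She should then call the dot probe-induced and report only pools seen with undisturbed cargo, without ranking their sizes. Whether the dot exaggerates a normal intermediate would remain unknown.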